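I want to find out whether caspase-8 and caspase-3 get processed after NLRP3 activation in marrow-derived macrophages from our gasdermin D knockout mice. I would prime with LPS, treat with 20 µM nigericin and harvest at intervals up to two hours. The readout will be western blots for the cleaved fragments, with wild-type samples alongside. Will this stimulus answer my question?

It will. Nigericin produces robust cleavage of both caspases in these knockouts.

This pairing of cells and stimulus causes trouble when someone judges the mode of death by appearance. The knockouts can look bloated and necrotic while apoptotic caspases are at work, which is why ATP is preferred for morphology. Not every lab sees the same thing, so a microscopy project should begin by trying both stimuli. You are measuring cleaved fragments on a blot, however, and those are present despite any swelling. Cell shape never enters your conclusion.

Use three hours of priming with 100 ng/mL LPS, then collect your time course, including an LPS-only sample for each genotype. As usual with dying cells, recover protein from the medium as well as the attached cells, especially because the wild-type cultures will lyse. Load equivalent amounts of culture, probe for the cleaved forms, and describe the result as caspase processing. There is no need to add an ATP arm for this question, so go ahead with nigericin.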